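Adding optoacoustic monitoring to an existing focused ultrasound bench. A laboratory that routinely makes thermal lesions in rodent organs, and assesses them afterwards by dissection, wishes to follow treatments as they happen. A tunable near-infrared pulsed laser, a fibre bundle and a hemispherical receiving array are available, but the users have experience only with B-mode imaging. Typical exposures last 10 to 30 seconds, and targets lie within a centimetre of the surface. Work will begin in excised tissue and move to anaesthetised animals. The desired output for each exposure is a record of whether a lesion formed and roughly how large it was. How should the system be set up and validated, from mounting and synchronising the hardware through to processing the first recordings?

The best starting approach is to record single-wavelength volumes before, during and after each exposure, then calibrate the heating curve and the change that persists after cooling against dissection. Unlike B-mode, the images show light absorption, mainly by blood. Signal rises reversibly by a few percent per degree, while coagulation leaves a lasting change.

Mount the array and therapy transducer rigidly in degassed water, with the focus at the array's centre and the therapy beam directed away from its elements. Illuminate about 1 cm² at 10 to 20 mJ/cm², starting at 800 nm, where oxygenation matters little. Enclose the beam and wear suitable eyewear.

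Trigger acquisition from the laser's Q-switch output, typically at 10 to 20 Hz, and log pulse energy and the therapy gate. Use a delay generator to pause sonication from about 0.5 ms before each pulse until 0.1 ms after, lengthening the lead if streaks appear.

Image a 100 µm black microsphere in agar and adjust the speed of sound until it is sharpest. Then locate the therapy focus by gently heating an ink-tinted, acoustically absorbing phantom and marking where it brightens.

In fresh liver at 37 °C, save raw data for 5 seconds of baseline, the exposure and at least 60 seconds of cooling. Normalise by pulse energy, filter to roughly 0.1 to 6 MHz as the array allows, back-project and subtract the baseline. Plot the focal signal over time, where a slope change suggests coagulation. In brain near 780 nm, it can turn downward while heating continues, probably because increased scattering starves the core of light. The direction varies with tissue and setup, so check it in each organ.

Where lesions brighten, threshold the cooled difference volume for size. Where the signal turns down, average it in 0.25 to 0.5 mm ellipsoidal shells around the focus and fit each with A(1 − exp(−t/τ)), using sonication frames only. The outermost shell with a clear but interrupted rise (start with R² < 0.95) gives a rough boundary.

Make about 20 exposures spanning sham, sublesional and clear lesions. Set the threshold against dissected widths in half and test it on the rest. If contrast is weak, try 720 to 760 nm. Large lesions may look hollow, so measure their outer boundary.

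In animals, remove hair, use bubble-free gel and reject frames during breaths. Recalibrate against TTC staining, because perfusion changes both heating and contrast, and expect poorer sensitivity towards 1 cm in blood-rich organs.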